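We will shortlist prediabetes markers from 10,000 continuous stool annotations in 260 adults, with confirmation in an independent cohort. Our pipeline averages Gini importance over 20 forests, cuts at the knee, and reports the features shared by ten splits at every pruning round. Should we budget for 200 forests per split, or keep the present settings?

Overfitting is the obvious fear with so many predictors, but the independent cohort provides the test for that.

Demanding agreement among ten selections might seem to justify more computing, since one miss eliminates a marker. That rule does its damage when rankings are unsteady: SHAP rankings can leave nothing unanimous despite comparable accuracy. Your pipeline, however, already uses averaged Gini, on the kind of features and cohort size for which about 20 forests can give reproducible lists. It also reports the early rounds, so informative features pruned later from easily separated classes remain visible.

Keep the present settings. Experience with these metrics varies among labs, so make the routine check that the unanimous list levels off as splits are added.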